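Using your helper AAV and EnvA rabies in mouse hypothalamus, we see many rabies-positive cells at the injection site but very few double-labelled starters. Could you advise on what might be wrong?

My first suspicion is Cre-independent TVA expression. A trace of TVA lets EnvA rabies in, even when the helper's fluorophore is undetectable, and split-ATG helpers can leak too. However, you may also be missing real starters, or seeing true local inputs, which are plentiful in hypothalamus.

Start by immunostaining spare sections for the helper's fluorophore or tag, since native signal is often weak. If many more double-labelled cells appear, it was a detection problem. Good labelling in distant input regions also suggests that you have working starters.

Next, inject three or four Cre-negative mice with both viruses, and two with rabies alone. Match batches, doses and survival time to your experiment, because labelling accumulates. Labelling only when helper is present means leak. In that case, try the TVA helper at about 1:5 and 1:20 dilutions, keeping G unchanged if it's supplied separately, or switch to the less sensitive TVA66T. More than a few cells with rabies alone suggests unpseudotyped virus, so replace the batch.

If both controls are clean, the extra cells are probably real inputs. To get more starters, allow three weeks for helper expression and check that both injections hit your Cre population. Perfuse about seven days after rabies, because starters can die with longer survival.

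Should some leak persist, distant inputs are usually still usable provided they're absent in Cre-negative mice. Either leave the injection site out of your counts, or subtract the mean Cre-negative count from it and check that your conclusions survive subtracting the highest. This corrects the total, but can't tell you which cells are true inputs.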